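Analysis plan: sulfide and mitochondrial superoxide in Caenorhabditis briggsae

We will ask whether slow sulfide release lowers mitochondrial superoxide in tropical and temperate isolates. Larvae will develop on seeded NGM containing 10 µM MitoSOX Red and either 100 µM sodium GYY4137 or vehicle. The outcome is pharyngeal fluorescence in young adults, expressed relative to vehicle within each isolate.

Donor and dye would share the agar, where GYY4137 can quench MitoSOX and leave worms dim whatever their superoxide level. We will therefore treat without dye, wash three times in M9, and stain all groups on identical donor-free plates. Evidence for the interference is limited and this workaround needs piloting. Beforehand, we will compare worm-free plates containing vehicle, donor, dye plus vehicle, and dye plus donor, then repeat these combinations in buffer with xanthine and xanthine oxidase. If donor reduces the background-subtracted signal beyond replicate variation, shared plates are unreliable.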